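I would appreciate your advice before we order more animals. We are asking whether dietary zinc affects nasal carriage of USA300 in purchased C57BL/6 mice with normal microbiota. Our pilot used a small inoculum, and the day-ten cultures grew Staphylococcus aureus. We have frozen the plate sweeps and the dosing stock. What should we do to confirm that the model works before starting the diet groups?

Most people would run MLST and accept ST8 as confirmation. However, purchased mice can carry their own ST8 strain and yield only that, making failed inoculation look entirely successful.

Restreak your sweeps and compare spa types of fourteen random colonies per mouse with the stock. Mismatches indicate another strain. Without baseline cultures, confirm matches by whole-genome comparison. Count only mice with confirmed inoculum.

How often such residents occur is unknown, so culture noses and feces from every new shipment before dosing. Save those isolates, set carrier cages aside and keep separately caged shams.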